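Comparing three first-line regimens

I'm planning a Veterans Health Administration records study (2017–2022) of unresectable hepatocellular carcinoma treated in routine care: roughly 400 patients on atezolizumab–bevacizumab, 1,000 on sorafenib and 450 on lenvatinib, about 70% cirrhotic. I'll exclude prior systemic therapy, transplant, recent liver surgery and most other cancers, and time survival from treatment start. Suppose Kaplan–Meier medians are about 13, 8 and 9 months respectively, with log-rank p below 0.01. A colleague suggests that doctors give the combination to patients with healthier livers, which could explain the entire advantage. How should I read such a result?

Your colleague's mechanism is plausible, since bevacizumab's bleeding risk steers doctors away from patients with untreated varices or decompensation. But consider the size needed. Your medians imply hazard ratios of roughly 0.6 against sorafenib and 0.7 against lenvatinib. If poor liver function doubles mortality, and affects 20% of combination patients versus 40% of the others, it produces a ratio of only about 0.85, worth one or two months. Explaining the whole sorafenib gap would take something like 10% versus 80%, which is unlikely among patients all judged fit for treatment and would be obvious at baseline.

Calendar time could also contribute, because the combination arrived in 2020 and sorafenib patients will mostly be earlier. However, second-line drugs were available throughout, so changing care is unlikely to supply the remaining months.

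I would read the result as a probably real survival advantage, consistent with the combination's established benefit over sorafenib, though selection may inflate it and the lenvatinib comparison is less secure. The p value doesn't address confounding, so report estimates adjusted for ALBI score, decompensation, performance status and tumour extent, and repeat the comparison for starts from mid-2020. I would expect the advantage to narrow somewhat and persist.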